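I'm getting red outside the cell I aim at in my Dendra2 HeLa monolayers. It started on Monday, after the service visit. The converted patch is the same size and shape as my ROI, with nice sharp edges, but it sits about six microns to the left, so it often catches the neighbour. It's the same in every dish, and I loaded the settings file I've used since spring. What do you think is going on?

Most likely the service left the photoconversion position out of register with the imaging scan. A sharp, correctly sized patch with a constant shift means the light is being focused properly but sent to the wrong place. Scatter or excess power would give a halo, and your settings file wouldn't restore the instrument's calibration.

To confirm it, convert or bleach small squares at the centre and corners of a fixed Dendra2 sample or a thin fluorescent film, using your usual objective and zoom. Then compare the marks with the ROIs in both channels.

1. If the dark patch in green and the new red patch coincide, but both miss the ROI, the targeting is off. With a separate bleaching scanner or mirror device, rerun its calibration for that objective. With a shared scanner, try bleaching with 488 nm. If that lands correctly, the 405 nm beam needs realigning by the engineer.
2. If the shift changes with scan speed or with unidirectional scanning, suspect scanner or laser switching timing, which fits a purely horizontal error. Use a slower, unidirectional bleach scan until it is recalibrated.
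3. If the green loss sits inside the ROI and only the red is displaced, the detection channels are misregistered. This is less likely if the neighbour really fills with red, and multicolour beads will settle it.

Also build the experiment once from fresh settings, in case your old file reloads an obsolete offset.

Send the facility manager an image with the ROI overlaid and ask for a return visit, since this should be covered as part of the service. Meanwhile, you can draw the ROI six microns to the right, provided your test shows a uniform shift. Keep the objective, zoom, rotation and speed fixed, and verify on a spare cell each session. If your Dendra2 diffuses freely, a small central ROI will fill the cell while sparing its neighbours. Recheck anything converted since Monday for mislabelled cells.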